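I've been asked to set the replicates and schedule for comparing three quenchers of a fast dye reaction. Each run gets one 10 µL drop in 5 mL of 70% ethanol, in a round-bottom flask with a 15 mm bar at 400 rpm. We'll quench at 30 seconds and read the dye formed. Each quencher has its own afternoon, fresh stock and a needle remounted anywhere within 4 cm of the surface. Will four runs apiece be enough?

Before counting runs, I should see what stays fixed within an afternoon but changes between them. The distance that the feed falls is one such thing. Drops carry little energy, yet their arrival can govern how quickly they disperse, probably because a falling drop gets down into the moving liquid while a gently delivered one stays on top.

My reaction continues wherever the quencher hasn't reached. A low needle could leave parts of the flask reacting for an extra ten seconds or so, which is a lot beside thirty. That afternoon's quencher would look poor in all four runs. More replicates would only make me surer of a false ranking.

So the schedule has to start with mixing. In this system at 400–800 rpm, a 3.5 cm fall makes mixing about five to eight times faster, against three to five for doubling the speed. At 200 rpm it brings no gain, so I can't choose height and speed separately.

I'll book a first session for 0, 1.75 and 3.5 cm at each of 200, 400 and 800 rpm, filming four indicator neutralisations per setting at 240 frames per second. I'll pick a pair that mixes in a small fraction of the reaction time, and clamp the needle at that height, measured from the liquid. Then I'll run all three quenchers every afternoon, and set the replicate number from the scatter with the needle fixed.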